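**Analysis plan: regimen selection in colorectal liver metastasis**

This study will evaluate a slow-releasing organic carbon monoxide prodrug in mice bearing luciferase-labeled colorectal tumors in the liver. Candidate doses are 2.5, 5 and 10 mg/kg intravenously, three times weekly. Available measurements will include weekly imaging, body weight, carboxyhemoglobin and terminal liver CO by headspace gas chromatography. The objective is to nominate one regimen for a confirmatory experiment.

A hasty analysis would label any dose that leaves liver CO unchanged as inactive. Endogenous CO is abundant and variable enough to mask an effective dose, so liver CO will have no role in nomination.

Each regimen will instead be compared with its matched CO-depleted product over four weeks, starting with six mice per arm. Once-weekly arms will run concurrently at equal weekly totals. We will fit log(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, with mouse as the cluster.

The lowest dose meeting all three criteria will advance:

1. Weight, clinical signs and carboxyhemoglobin remain within protocol limits.
2. The upper 95% confidence limit for d is negative.
3. The estimate of d is at or below −0.035 per day, our chosen threshold for a useful effect.

Histology will check the result, with nuclear SP1 as an exploratory marker. Any null liver CO comparison will be reported beside the group size needed to detect a relevant change, calculated as 16 × (SD/difference)².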